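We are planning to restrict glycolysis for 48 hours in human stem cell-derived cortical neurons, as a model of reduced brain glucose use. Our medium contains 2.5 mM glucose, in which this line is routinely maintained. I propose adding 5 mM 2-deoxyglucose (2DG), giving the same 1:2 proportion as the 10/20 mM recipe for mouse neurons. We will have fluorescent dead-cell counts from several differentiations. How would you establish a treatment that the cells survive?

What stands out is that your recipe keeps the proportion but cuts both concentrations to a quarter. In sparse mouse hippocampal cultures about two weeks old, 10 mM glucose with 20 mM 2DG leaves survival at control levels, yet scaling that mixture down progressively increases death at 48 hours. Why is unknown, and the limited evidence gives no threshold. Routine growth in your medium offers no guarantee, because neurons can tolerate a glucose level alone and still die when 2DG accompanies it.

Neither that trend nor the tolerance of 10/20 mM is established for human neurons or your medium, so test both directly.

1. Make 10/20 mM your starting candidate, counting the glucose already in the medium. Include 2.5/5 mM as a separate treatment if that glucose level matters to your model.
2. Give each mixture a control with the same glucose and mannitol in place of 2DG, to match osmolarity. Keep normal-medium wells too.
3. Stain with propidium iodide and Hoechst. Divide the propidium iodide-positive count by the Hoechst-positive count, and compare conditions across independent differentiations.
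4. If a mannitol control shows more death than normal medium, fix the medium before judging 2DG. If only the mixture shows excess death, compare several absolute concentrations at 1:2, each with its own control. Don't assume that dilution will rescue the cells, or that going above 10/20 mM is safe.
5. Follow survival to 96 hours, beyond your intended exposure.
6. In the exact mixture you favor, measure NADH/NAD+ after two hours. A value below that of its matched control is an indirect sign of inhibition.

Survival also does not mean normal function. In mouse hippocampal cultures, two days at 10/20 mM weakens excitatory transmission and reduces network firing.

Build your model on a pair that inhibits glycolysis and matches both controls for survival in your own line.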